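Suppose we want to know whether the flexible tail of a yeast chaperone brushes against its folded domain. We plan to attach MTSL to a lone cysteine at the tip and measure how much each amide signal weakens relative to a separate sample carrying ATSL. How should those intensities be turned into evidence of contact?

The nitroxide adds a rate Γ₂ to an amide proton's transverse relaxation rate R₂. For a total transfer time t,

I(para)/I(dia) = R₂ exp(−Γ₂t)/(R₂ + Γ₂).

Populations cancel from this expression only if both peaks represent the same fraction of molecules. Split the reference into two equal peaks, and the ratio taken from either is about twice too large.

ATSL causes such splitting on the phosphopantetheine arm of mACP9, including at the strongest PRE sites, despite a single correct mass. Reduced MTSL there gives single, holo-like peaks. A peptide tail need not behave like that arm, but the equation favours the reference that changes least, namely the same molecules with the radical quenched.

We therefore label with tenfold MTSL for 16 hours at 20 °C, remove the excess and complete the paramagnetic measurements. Next we add fivefold ascorbic acid from a 200 mM stock for two hours at 25 °C, avoiding DTT and TCEP, which release the label. After checking the pH and that recovery has finished, we compare with probe-free chaperone at matched pH and temperature. If the peaks are single, at full strength and nearly unmoved, we take I(dia) from this sample.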